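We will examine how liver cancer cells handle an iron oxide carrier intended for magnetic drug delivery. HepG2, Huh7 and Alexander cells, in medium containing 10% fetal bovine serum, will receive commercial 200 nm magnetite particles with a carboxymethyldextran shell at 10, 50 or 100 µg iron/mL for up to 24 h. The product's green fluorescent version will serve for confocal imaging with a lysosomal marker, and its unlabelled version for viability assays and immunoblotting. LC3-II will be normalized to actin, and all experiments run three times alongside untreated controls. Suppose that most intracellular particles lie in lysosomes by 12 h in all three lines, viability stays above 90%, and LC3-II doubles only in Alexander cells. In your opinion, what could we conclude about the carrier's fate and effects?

I'll follow the particles from the bottle. Could the dye make the fluorescent version behave differently from the unlabelled one? It would have to alter aggregation or surface charge enough to redirect uptake. Both versions are 200 nm particles with the same carboxymethyldextran shell, and both acquire a coat of serum proteins. Those features should dominate, and a modest change in uptake rate would hardly change the destination, so I consider the stand-in reasonable.

Next, the particles settle onto the cells. Some stay outside and are washed away, while others enter endosomes and reach lysosomes. The images therefore describe the internalized fraction. In lysosomes, the shell and core can eventually break down, so could I be following released dye? Most of the label would have to separate within 12 h and end up somewhere other than the cores. That seems unlikely, and lysosomes are where I would expect particles of this size anyway.

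Finally, I follow LC3-II. It is made by lipidation of LC3-I on autophagic membranes, and part of it is destroyed in lysosomes before the remainder reaches the blot. Either faster production or slower clearance could easily give a doubling, and slower clearance is credible when lysosomes are loaded with particles. Actin normalization cannot distinguish them.

I would conclude that the carrier is taken up and delivered mainly to lysosomes by 12 h in all three lines, with little acute loss of viability up to 100 µg iron/mL over 24 h. Alexander cells additionally accumulate LC3-II, indicating a line-dependent response in the autophagy-lysosome system. To tell induction from impaired clearance, I would compare treated and untreated cells with and without bafilomycin A1 for the last 2 to 4 h. A larger bafilomycin-dependent rise in treated cells would support increased flux, and a smaller one impaired clearance. For delivery, a drug would need to survive lysosomes and leave them, unless it acts there.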